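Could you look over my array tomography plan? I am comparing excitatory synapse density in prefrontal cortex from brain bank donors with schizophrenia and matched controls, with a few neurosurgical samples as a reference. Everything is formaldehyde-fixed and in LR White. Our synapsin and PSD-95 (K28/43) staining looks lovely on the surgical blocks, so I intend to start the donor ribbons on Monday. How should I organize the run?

Change the PSD-95 clone before spending those ribbons. K28/43 gives almost no specific signal in resin-embedded autopsy cortex, even when identically processed surgical tissue stains beautifully. Your donors would appear to have lost most of their synapses, although the protein is still there.

1. Order K28/77 as your first choice, along with its siblings K28/74 and K28/37.
2. Titrate each on serial 70 nm sections from several donors in both groups. This matters because the evidence for these clones in autopsy tissue is limited and qualitative.
3. Co-label with synapsin and an independent PSD-95 antibody. Look for puncta that span at least two sections, adjoin synapsin and avoid nuclei and inhibitory synapses. Exclude lipofuscin.
4. Define synapses with the reference marker, then rank clones by synapses detected per volume and by the fraction of their puncta that are synaptic.
5. Stain every cohort, surgical included, with the winner, and reproduce any deficit with a second working clone.

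Interpret differences from the surgical reference cautiously. Even a working clone may not recover surgical densities, and no correction factor exists.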